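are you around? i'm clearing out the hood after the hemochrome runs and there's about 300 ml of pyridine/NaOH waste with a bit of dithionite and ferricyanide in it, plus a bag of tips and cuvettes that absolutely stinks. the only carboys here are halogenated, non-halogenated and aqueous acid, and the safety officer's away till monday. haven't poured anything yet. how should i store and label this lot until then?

Keep it in its own bottle and don't use any of those carboys. Above all, keep it out of the acid one, since acid can release hydrogen cyanide from ferricyanide and sulfur dioxide from dithionite.

Working in the hood with goggles, coat and gloves, put it in a clean 500 ml or 1 litre HDPE bottle (borosilicate is fine until Monday). Butyl gloves are best, as pyridine gets through thin nitrile quickly, so otherwise double glove and change after any splash. Don't neutralise it or add bleach. Once it's cool and not bubbling, close it, with a vented cap if available. Stand it in a tray in the running hood, away from acids, oxidisers and heat.

Label it "Hazardous waste: pyridine, sodium hydroxide, potassium ferricyanide/ferrocyanide and sodium dithionite in water, about 300 ml. Flammable, corrosive, harmful. DO NOT ACIDIFY: releases toxic gas." Add approximate concentrations, your name, number and the date.

Drain any cuvettes into the bottle first, since pyridine attacks some plastics. Double bag the solids, seal them in a lidded tub, label it as solid waste contaminated with the same chemicals, and leave it alongside.

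Lower the sash, leave a note to keep the hood on, and email the safety officer for collection. If the fumes have made you dizzy or sick, get fresh air and medical advice.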